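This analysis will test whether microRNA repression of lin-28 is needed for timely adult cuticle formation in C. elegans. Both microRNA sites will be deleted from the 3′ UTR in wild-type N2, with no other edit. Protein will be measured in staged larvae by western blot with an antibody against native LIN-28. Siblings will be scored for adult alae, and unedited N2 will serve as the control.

A second background is called for when expression is read from a fusion, since a tag can conceal the effect of moderate overexpression, as C-terminal GFP does on LIN-28. Here the antibody detects native protein and the coding sequence is untouched, so no tag can interfere.

We will normalise each band to total protein, divide the mutant value by the stage-matched N2 value, and score alae blind in animals grown at the same temperature. Both expression and phenotype will be reported from this one edited line.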